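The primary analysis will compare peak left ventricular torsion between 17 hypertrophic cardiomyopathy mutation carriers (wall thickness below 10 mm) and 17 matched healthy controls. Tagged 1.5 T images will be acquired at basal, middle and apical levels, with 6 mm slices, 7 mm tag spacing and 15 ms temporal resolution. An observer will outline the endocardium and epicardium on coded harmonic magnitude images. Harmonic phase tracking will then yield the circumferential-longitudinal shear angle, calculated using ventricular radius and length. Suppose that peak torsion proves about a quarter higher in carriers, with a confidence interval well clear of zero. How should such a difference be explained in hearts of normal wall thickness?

I picture myself as a subendocardial myocyte in a carrier. While my owner settles into the scanner and holds each breath, my loading shifts a little, as it does in controls, but my mutant sarcomeres remain the same. Tagging marks my protons without disturbing my contraction, and the tags last through systole, so I am measured in my usual working state.

With each beat, I pull against the oppositely wound subepicardial fibers. They have the longer lever arm and set the direction of twist. If I shorten less effectively, or they pull harder, torsion rises without any wall thickening.

Could the observer's outline create that rise? Including more of my inner layer changes the estimate somewhat, but harmonic phase supplies the motion, and the images are coded. Contour variation should mainly add scatter, and a systematic 25% shift between similarly thin walls is implausible. The shear angle also accounts for ventricular size.

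I would read this as a real mechanical change preceding hypertrophy, most plausibly weaker subendocardial opposition arising from altered sarcomere function, energetics or perfusion. Torsion alone cannot exclude generally stronger contraction, so I would next examine its ratio to endocardial circumferential shortening. A raised ratio would support transmural imbalance, whereas a proportional rise in both would favor hypercontractility.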